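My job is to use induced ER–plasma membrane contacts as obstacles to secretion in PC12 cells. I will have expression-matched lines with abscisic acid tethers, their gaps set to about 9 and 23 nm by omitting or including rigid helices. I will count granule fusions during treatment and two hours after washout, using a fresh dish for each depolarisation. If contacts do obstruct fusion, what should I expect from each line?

Exhausting the granule pool is the obvious worry, but each dish is depolarised only once.

I am more interested in the assumption that changing a connector's length changes only the distance it spans. With many connectors between two pliable surfaces, a longer reach probably brings more into play. The area covered and the time taken to uncover it could both change.

I can't get the direction safely from first principles, since effective concentration would tell me that the short tether holds best. The known behaviour of these tethers is the opposite. Longer rigid spacers make contacts arise faster, expand into islands, break up more slowly and leave a greater residue. If covered membrane cannot support fusion, the 23 nm line should be inhibited earlier and more strongly, and should have recovered less at two hours. I could easily misread that as a wide gap being a better barrier, or as lasting damage to the secretory machinery.

Even the spacer-free tether has a washout half-time near an hour, so I expect roughly a quarter of its reversible contact area to remain at two hours, on top of any plateau. The long tether should retain more, by an amount I have to measure. I will segment the plasma membrane partner before drug, at the peak and throughout washout, since TIRF brightness alone also depends on gap width. I will fit each recovery with a free plateau and plot fusion counts against the area actually covered just before depolarisation. I will also add later dishes, timed from the long tether's curve, and call a cell released only when its contact area is back at baseline.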